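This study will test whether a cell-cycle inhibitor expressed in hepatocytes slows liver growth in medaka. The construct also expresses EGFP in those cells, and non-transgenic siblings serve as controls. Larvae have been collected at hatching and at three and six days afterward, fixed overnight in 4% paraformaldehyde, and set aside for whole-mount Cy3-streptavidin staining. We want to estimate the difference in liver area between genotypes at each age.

We will validate the outlines before comparing genotypes. Streptavidin detects endogenous biotin, and disturbed hepatocytes can stop staining while controls stain normally. This happens between 5 and 7 days post fertilization in zebrafish overexpressing UHRF1 in hepatocytes. Tracing only Cy3 could therefore score an existing liver as absent, and excluding unstained larvae could eliminate the affected group.

1. We will dehydrate the fixed larvae into methanol, hold them overnight at 4°C, rehydrate, block in 3% BSA for 90 minutes, and stain overnight at 4°C with 1:500 Cy3-streptavidin.
2. We will avoid peroxide bleaching and confirm that EGFP survives processing, using anti-GFP if it does not.
3. We will confirm that Cy3 outlines control medaka livers, then image every larva from the left in both channels. EGFP-positive liver lacking Cy3 will be recorded as a separate phenotype. Normal staining in siblings from the same batch will argue against technical failure.
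4. At an age when carriers show both signals, we will trace each liver independently in each channel, omitting gut and yolk, and calculate d = ln(EGFP area / Cy3 area). Agreement requires that the confidence interval for exp(mean d) stay close to one relative to the effect of interest, and that d show no trend with size.
5. If the labels agree, we will trace carriers by EGFP and siblings by Cy3 at all ages. If they disagree, we will measure histological sections or cross an independent liver reporter into both groups. Should Cy3 label the whole liver in every group at every age, we will simply use it throughout.
6. We will report projected area and identify the label used for each group.

The substitution rests on one zebrafish model, and agreement at later ages is assumed. Because EGFP can miss silenced or dedifferentiated tissue, we will also check some of the oldest livers anatomically.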